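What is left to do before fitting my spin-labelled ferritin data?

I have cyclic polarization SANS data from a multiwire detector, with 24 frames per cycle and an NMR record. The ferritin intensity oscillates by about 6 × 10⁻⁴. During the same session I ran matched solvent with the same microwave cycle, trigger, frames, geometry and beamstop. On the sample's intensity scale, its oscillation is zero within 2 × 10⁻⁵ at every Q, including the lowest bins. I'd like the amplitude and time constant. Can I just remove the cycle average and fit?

Yes, you can go ahead with that.

The usual worry with such a small signal is that some multiwire detectors have a response that oscillates with the frame sequence. Beam leaking past the stop feeds that oscillation along the wires into low Q, and removing the cycle average leaves it there. In that case, you have to subtract the time-dependent part of a blank cycled in the same way.

Your solvent run would have shown this, since it shared the timing and the beamstop. It is flat to about a thirtieth of your signal, even at low Q. Subtracting it would only add noise, and an extra fitted detector background would needlessly loosen your parameters.

Here is how I would proceed.

1. Keep your normal intensity scaling, allowing for any differences in frame duration. You have no need to rescale individual frames by a beam spot.

2. Radially average each frame and calculate Z(Q,k) = I(Q,k) − ⟨I(Q)⟩, where the brackets mean the average over all 24 frames. This removes the static scattering.

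3. At each Q, calculate C = (2/24)ΣZ cos(2πk/24) and S = (2/24)ΣZ sin(2πk/24), propagating the counting errors. The amplitude is √(C² + S²) and the phase is atan2(S,C).

4. Compare the reconstructed oscillation with Z, and include higher harmonics only if the residuals show structure.

5. Pass your build-up model through the same mean subtraction and harmonic sums, then fit C and S together. You need both because the lag behind the microwave switching carries information about the time constant. Include polarization-dependent incoherent scattering, with the bulk polarization constrained by your NMR record.

6. Report the fitted amplitude and time constant, and quote the solvent result as your upper limit on instrumental modulation.

That limit belongs to this configuration, so repeat the solvent run if you later change the framing or move the beamstop.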